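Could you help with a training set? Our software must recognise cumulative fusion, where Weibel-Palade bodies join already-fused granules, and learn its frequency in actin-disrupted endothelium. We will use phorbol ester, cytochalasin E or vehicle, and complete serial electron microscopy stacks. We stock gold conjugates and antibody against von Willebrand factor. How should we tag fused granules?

Missing contacts above or below a section would be the usual concern, but complete stacks remove it.

I would think harder about tagging cells while they secrete. A label acting on living material can build the same distortion into every example. One genetic line used to label fly neurons apparently shortens their branches, possibly through toxicity, and collecting more brains only repeats the error.

Antibody in your stimulation medium would likewise shape the examples, teaching the software that actin loss makes cumulative fusion common. In fact, cytochalasin alone leaves granules open for minutes while about 10% of events remain cumulative. Adding antibody takes that to around half, probably because trapped cargo stalls clathrin-mediated retrieval. Vehicle cells with antibody look nearly normal and give no warning.

Apply antibody and 10 nm gold after fixation, without permeabilising, and learn frequencies from those drug and vehicle samples. Prepare a second pair with antibody present during stimulation to measure the interaction, and keep it out of the frequency estimates.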